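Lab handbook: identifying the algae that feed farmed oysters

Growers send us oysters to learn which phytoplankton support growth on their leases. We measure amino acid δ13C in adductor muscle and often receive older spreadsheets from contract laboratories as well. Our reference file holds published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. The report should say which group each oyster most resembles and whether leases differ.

1. Check every dataset for isoleucine (Ile) first, and measure Ile, Leu, Lys, Phe, Thr and Val in new samples. Simply keeping the shared columns can destroy the published separation. All four algal groups remain distinct without Lys, but diatoms and prasinophytes overlap without Ile.

2. Centre oysters and cultures over an identical panel, using centred value = δ13C − that sample's panel mean. This removes baseline shifts. The results sum to zero, so drop one column before fitting. Doing so loses no information, whereas omitting a measurement does.

3. Fit a linear discriminant analysis to the cultures with all six amino acids, then recentre and refit with those available for the oysters. Compare the leave-one-out confusion matrices pair by pair, because good overall accuracy can conceal one merged pair. The evidence for Ile comes from a single library, and other sources may depend on other amino acids. First-axis loadings are no substitute for this test, since a vital contrast can lie on the second axis.

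4. If diatoms and prasinophytes merge, obtain Ile or report them as one source, because separate labels would be unreliable. If the grower needs that contrast and Ile is unobtainable, skip assignment and compare individual centred amino acids between leases. This shows whether the oysters differ without naming their food.

5. If the real question is feeding habitat, train on oysters from known habitats and add Phe and Lys δ15N to the carbon values. Nitrogen can help considerably, but alone it is ambiguous because different habitats can share elevated values. Cross-validate to confirm that it helps in oysters.

6. Check each oyster's distance from the culture clusters. The classifier always chooses a known group, even when the food was something absent from the file, such as cyanobacteria. Report resemblance, and never convert assignments into diet percentages.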